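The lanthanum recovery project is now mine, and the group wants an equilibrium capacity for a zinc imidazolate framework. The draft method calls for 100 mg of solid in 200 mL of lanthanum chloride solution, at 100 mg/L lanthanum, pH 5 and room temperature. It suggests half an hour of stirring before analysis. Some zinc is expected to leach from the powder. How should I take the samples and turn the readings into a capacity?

The main decision is when to stop. Leaching zinc means the solid is changing, so I can't assume that uptake only grows. In copper chloride, ZIF-8 can gather metal quickly and then surrender some, for reasons still unresolved. A half-hour value there can run roughly a quarter above equilibrium, even with good replicates. Different labs get different results, and lanthanum is another metal, so I'll treat this as a risk to test and borrow no correction factor.

First, I'll prepare three identical suspensions and a bottle of lanthanum solution alone, and measure the starting concentration. The extra bottle will show whether lanthanum disappears without any sorbent.

Second, I'll draw small aliquots at around 10, 20, 30, 75 and 120 minutes, then at 24 hours. I'll filter each straight away and note the pH in the bottle. These samples won't stop any release, but they will let me see it.

Third, I'll plot lanthanum concentration over time. Should it turn upward by more than my replicates differ, I'll run a late sample through a tighter membrane before acidifying it. That checks for particles, and a remaining increase would indicate release.

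Fourth, I'll identify where successive readings stay level. The copper system can settle in about 75 minutes, but that sets no deadline for mine.

Fifth, I'll use q = (C₀ − C)V/m, where C₀ is the starting concentration and C is the level one. With 0.200 L of solution and 0.100 g of initial solid, capacity in mg/g is twice the drop in mg/L. Any earlier peak gets its own entry as transient uptake. If uptake falls, I'll leave out pseudo-second-order constants, because that model cannot describe a decline.

If lanthanum drops and stays flat, identical future runs will need only the earliest plateau sample. If it comes back up, I'll give the group the late plateau. If it hasn't settled by 24 hours, I'll label the value as 24-hour uptake and keep the bottles stirring.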